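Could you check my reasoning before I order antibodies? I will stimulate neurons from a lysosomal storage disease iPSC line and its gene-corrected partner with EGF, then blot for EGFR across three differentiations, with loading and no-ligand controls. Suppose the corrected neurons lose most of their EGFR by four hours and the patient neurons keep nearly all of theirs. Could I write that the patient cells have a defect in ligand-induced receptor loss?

A band persists like that when stimulated cells fail to clear the receptor at the usual rate. The trouble with relying on EGFR comes when it falls normally, as it does in MPS VII L176F neurons that nevertheless fail to lose the coxsackievirus and adenovirus receptor. In your scenario EGFR itself persists, and one affected receptor is enough to show that a defect exists. No result from a second receptor could undo that. Run the experiment as designed, and if the blots look as you describe, report defective ligand-induced loss of EGFR.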